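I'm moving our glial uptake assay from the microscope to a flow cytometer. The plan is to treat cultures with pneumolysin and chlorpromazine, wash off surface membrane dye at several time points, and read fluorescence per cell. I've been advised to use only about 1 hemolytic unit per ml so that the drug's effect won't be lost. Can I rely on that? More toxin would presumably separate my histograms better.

Yes. At about that dose, chlorpromazine does reduce pneumolysin-induced endocytosis in cultured glia. At higher doses it increases cytotoxicity and no longer inhibits, whichever instrument reads the cells. Better-separated histograms would cost you an interpretable answer. The low dose lets you assign a route for that dose only.

Make up vehicle, drug-only, toxin-only and combined samples, plus a transferrin sample with and without drug to confirm activity. Give parallel samples propidium iodide during the uptake period. Calculate the positive fraction before applying a live-cell gate, and include any floating cells, or you will discard the evidence of injury. Compare the combined sample with both single treatments.

For uptake, divide each median fluorescence by its time-zero value and then by its toxin-free counterpart, using drug-only cells for the combined sample.

If the combination shows added permeabilization, step the toxin down and repeat both measurements. If permeabilization is level and uptake is reduced, adopt that dose for the cytometer assay.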